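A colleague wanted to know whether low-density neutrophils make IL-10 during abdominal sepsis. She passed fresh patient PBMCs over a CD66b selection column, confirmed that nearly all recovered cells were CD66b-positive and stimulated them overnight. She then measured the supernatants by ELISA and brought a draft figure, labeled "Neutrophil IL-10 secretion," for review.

The label goes beyond her evidence. Septic PBMCs can contain CD66b-low CD14⁺CD15⁻ monocytic cells, which bind the beads and pass her purity check just as CD66b-high granulocytes do. They could be supplying the IL-10. Their abundance is poorly documented, so she should plot CD66b against CD14 for every preparation, keeping monocytes in the live singlet gate, and report both proportions. To claim neutrophil secretion, she should remove CD14⁺ cells before selection, verify the composition and repeat the ELISA. The existing figure should say "CD66b⁺ cells" and acknowledge the possible mixture.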